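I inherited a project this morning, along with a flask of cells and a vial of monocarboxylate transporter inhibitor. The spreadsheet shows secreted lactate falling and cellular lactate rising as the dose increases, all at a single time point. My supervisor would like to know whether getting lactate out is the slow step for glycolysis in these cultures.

Efflux is permeability multiplied by a driving force, the inside-minus-outside difference in [H⁺][lactate]. If I halve permeability and trapped lactate doubles that difference, output returns to where it began. My single time point might just have caught the dip.

I can't count on that rebound, though, because labs disagree. Pancreatic cancer lines manage it, yet output can stay down in breast cancer and osteosarcoma cells, and lactate itself holds back glycolysis in mouse T cells. I'll check how mine handle added L-lactate.

What worries me most is intracellular pH. If the drug or ageing medium lowers it by a tenth of a unit, I could lose roughly a fifth of the flux and wrongly blame export. I need calibrated dye readings at every dose.

I also need actual permeability. I'll load with 30 mM lactate, withdraw it quickly with drug still present, multiply the initial alkalinisation rate by measured intrinsic buffering capacity, and divide by the starting internal [H⁺][lactate].

Then I'll plot the settled slopes from 16-hour output curves against permeability. If both fall in proportion while cell pH holds, I can argue that export is limiting.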